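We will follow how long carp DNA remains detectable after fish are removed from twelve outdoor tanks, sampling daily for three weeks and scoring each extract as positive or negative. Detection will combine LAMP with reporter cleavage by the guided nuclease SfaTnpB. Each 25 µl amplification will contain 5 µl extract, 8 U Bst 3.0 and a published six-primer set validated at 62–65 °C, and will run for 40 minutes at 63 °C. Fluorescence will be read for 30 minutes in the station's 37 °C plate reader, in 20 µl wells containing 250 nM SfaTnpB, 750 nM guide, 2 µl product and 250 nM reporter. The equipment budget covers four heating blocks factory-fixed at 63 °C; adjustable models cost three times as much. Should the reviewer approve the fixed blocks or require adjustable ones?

We would pay for adjustable blocks only if some step needed another temperature, so let's look for one. If we ran LAMP much cooler, amplification would slow and mispriming would increase. Much hotter, and primer annealing and eventually the polymerase would suffer. At 63 °C we are inside the primers' validated range and the working range of Bst 3.0, so there is little to gain by tuning.

Bst 3.0 can generate nonspecific products, which might tempt us to raise the temperature if we were reading turbidity or a DNA dye. Here, though, signal requires the guide to recognize its target, so unrelated products should generally stay dark. Late samples will contain few copies, and tank water may contain inhibitors, but those limits depend mainly on sampling and extraction, and a degree or two would not remove them.

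Could 63 °C damage SfaTnpB? That would matter if both reactions shared a heated tube, but we add the product to separate wells at 37 °C, and the plate reader supplies that temperature. The nuclease never sits in the block.

Would we need an 80 °C step to kill the polymerase first? Transferring 2 µl of a 25 µl reaction carries over at most 0.64 U, with the amplification mixture diluted tenfold and well below its best temperature. Any residual synthesis would mostly extend existing products, and it would not cleave the reporter. We also have no need to melt the product, because TnpB recognizes double-stranded targets beside the appropriate adjacent motif. Opening amplified tubes does risk contaminating later samples, which could make carp DNA seem to persist, but heating would not destroy those amplicons, so adjustable blocks offer no protection.

Every stated incubation is therefore covered, and tripling the price would buy flexibility that this protocol does not use. We can recommend with high confidence that the reviewer approve the four fixed blocks.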